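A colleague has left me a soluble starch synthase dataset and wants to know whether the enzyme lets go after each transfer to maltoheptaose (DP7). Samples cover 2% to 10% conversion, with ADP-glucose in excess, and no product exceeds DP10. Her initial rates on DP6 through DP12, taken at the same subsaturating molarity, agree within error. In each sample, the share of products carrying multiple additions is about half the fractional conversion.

The usual approach is a Poisson comparison, whose weakness is that it assumes products react as fast as the starting acceptor. That fails when the chains cross a length at which the enzyme changes behavior. Barley granule-bound starch synthase, for example, speeds up about threefold at DP8, so a DP7 reaction can look processive through rebinding alone.

Here, though, the rates are flat from DP6 through DP12, which covers every chain in these samples. A distributive model built from those rates would simply reproduce the Poisson distribution. I can use the ordinary analysis and the acceptor she chose.

For each sample, I will calculate the mean number of glucoses added per chain, m, counting unreacted acceptor. The expected mole fraction with j additions is exp(−m)m^j/j!. At low conversion x, this puts about x/2 of the products beyond the first addition.

That matches her data, and the share heads toward zero as conversion does. I will prepare the overlays and report that elongation of DP7 is consistent with a distributive mechanism under these conditions.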